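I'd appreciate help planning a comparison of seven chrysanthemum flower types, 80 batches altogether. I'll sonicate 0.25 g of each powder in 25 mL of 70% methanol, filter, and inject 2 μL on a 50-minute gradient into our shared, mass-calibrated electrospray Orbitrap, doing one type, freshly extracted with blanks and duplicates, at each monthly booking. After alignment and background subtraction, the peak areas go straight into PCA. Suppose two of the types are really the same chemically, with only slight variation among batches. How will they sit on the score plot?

Let's write down what differs between our two identical types: they are extracted and measured at least a month apart. Every type has its own session, so type and session are completely confounded.

Drift within a session will spread points somewhat, but the larger problem is the step between bookings. On a shared electrospray instrument, source fouling, cleaning, fresh mobile phase and column ageing can readily shift responses by roughly tens of percent, differently for different compounds. To matter, that need only exceed our batch variation, which is slight.

Does anything cancel it? Mass calibration corrects m/z, alignment corrects retention, and blanks remove background, but none corrects response. Duplicates share their session's bias, so they will look reassuringly tight. PCA then picks up the coordinated shift across many peaks.

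So we should expect the two types to form separate clusters, falsely appearing chemically distinct. Very large differences among the other types could compress that gap on the first two components, but we could not interpret it either way. We should spread every type across bookings in randomized order and correct each feature against repeated injections of one pooled QC, stored as frozen aliquots. Alternatively, we can store the powders and run everything in one randomized campaign with that QC.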